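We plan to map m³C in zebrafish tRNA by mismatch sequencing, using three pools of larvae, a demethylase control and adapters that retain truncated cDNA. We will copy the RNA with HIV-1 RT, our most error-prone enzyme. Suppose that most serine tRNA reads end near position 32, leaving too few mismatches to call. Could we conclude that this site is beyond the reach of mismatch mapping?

That conclusion treats one enzyme's failure as everyone's, which assumes that you have tried the best. Yet your grounds for choosing it come from a different task. A polymerase's error rate on ordinary bases need not tell you whether it will pass a modified one and keep going. Whenever the first property stands in for the second, a capable enzyme can be dismissed untried.

Here, HIV-1 RT's reputation would make its stops look like a limit of the method, and you might abandon a site that another enzyme can read.

The one to try is ProtoScript II. Although M-MuLV derivatives are often expected to stall, it reads through m³C with strong misincorporation, stopping less than HIV-1 RT and mutating slightly more than either that enzyme or RT-1306. Nobody knows why. This ranking rests on one sequence context, with the HIV enzymes possibly short of magnesium, so an advantage in your fish tRNAs is only a suspicion.

To settle it, add a synthetic m³C spike-in before 3′ ligation and split one pool between the two enzymes. Run ProtoScript II in its supplied buffer with 1 mM dNTPs and 10 mM DTT, for one hour at 42 °C and then 16 hours at 35 °C. For both the spike-in and position 32, divide mutated read-through reads by all reads reaching the site, stops included, and use the enzyme with the higher yield.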